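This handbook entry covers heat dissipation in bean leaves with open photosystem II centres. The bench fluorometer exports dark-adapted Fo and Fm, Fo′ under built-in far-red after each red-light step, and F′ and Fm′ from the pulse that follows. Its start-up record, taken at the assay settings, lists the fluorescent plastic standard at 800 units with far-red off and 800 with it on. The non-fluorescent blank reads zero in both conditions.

1. Use Fo′ without a far-red correction. One is needed when the far-red source raises the measuring-light intensity, overstating Fo′ and masking quenching. The unchanged standard and zero blank rule that out at these settings.

2. Remove the same photosystem I contribution from all values, because leaving it in lowers the estimate. If it has not been measured, report results for several values near 30% of Fo.

3. Work out open-centre quenching as (Fo/Fo′ − 1) × Fm/Fo. The multiplier accounts for competition from photochemistry. Always enter the measured Fo′, since one computed from Fm′ presupposes equal quenching in both states.

4. Work out closed-centre quenching as Fm/Fm′ − 1, which provides a comparison on the same scale.

5. Plot Fm/F′ − 1 against the closed value for each leaf, keeping only points with fully reopened centres. Expect a slope close to the ratio of the results from steps 3 and 4. The paired readings fall within a second, so agreement shows that relaxation during reopening has not distorted that ratio.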